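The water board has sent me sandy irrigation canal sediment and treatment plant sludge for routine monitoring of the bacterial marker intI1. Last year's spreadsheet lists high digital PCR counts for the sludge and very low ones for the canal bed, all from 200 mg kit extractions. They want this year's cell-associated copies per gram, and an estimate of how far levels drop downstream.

Normally I would tip each sample straight into a bead tube, but the solids can sacrifice more DNA than their attached bacteria bring. Sediment may return less than a hundredth of its cellular DNA, while sludge tends to benefit from keeping its solids. That would exaggerate the downstream drop.

So I'll rinse the canal samples three times in 0.12 M sodium phosphate (pH 8), adding acid-washed polyvinylpolypyrrolidone at the start and settling grit each time at 500×g for 10 minutes. Spinning the pooled rinses at 10,000×g for 30 minutes gives me cells to lyse alone. All spins run at 4 °C.

Because results are inconsistent from lab to lab, I need to verify this for both materials. I'll seed replicates with about 10^7 copies each of identifiable gram-positive and gram-negative cells, wait 15 minutes, and measure recovery from pellet, solids and the two recombined in matching buffers. Where recombining does worse than the pellet, the solids stay out of that tube. Native 16S yields and profiles will help show whether I am missing firmly attached residents.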